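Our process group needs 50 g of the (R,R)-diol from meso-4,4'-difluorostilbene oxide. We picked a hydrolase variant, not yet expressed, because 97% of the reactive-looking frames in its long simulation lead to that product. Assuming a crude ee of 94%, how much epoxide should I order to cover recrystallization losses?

Hold the order, because that variant might make mainly the (S,S)-diol. Frame populations, however well sampled, miss the crowding and conjugation that aryl groups develop during bond formation.

Model about 300–350 atoms of the active site with B3LYP-D3(BJ), and locate the transition state leading to each enantiomer. Take ΔΔE as the (S,S) energy minus the (R,R) energy, giving ee ≈ tanh(ΔΔE/2RT). Evidence for this calculation is limited, so check it against enzymes known to favor each product. Keep your variant if the gap is clearly positive, then size the order from a measured ee.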